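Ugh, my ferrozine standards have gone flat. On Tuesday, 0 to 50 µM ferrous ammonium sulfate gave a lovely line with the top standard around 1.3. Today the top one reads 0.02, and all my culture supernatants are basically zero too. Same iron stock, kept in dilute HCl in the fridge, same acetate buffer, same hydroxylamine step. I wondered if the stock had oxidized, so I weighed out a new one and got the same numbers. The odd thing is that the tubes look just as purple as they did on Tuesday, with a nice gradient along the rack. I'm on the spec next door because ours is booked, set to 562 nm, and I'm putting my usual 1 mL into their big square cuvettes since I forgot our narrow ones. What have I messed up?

Most likely the beam is passing above your liquid. The purple gradient says the chemistry worked, but 1 mL fills a standard square cuvette only about 1 cm deep, and many instruments have their beam at 15 mm.

Pool or scale up your top standard to give 2.5 to 3 mL, blank with the same volume, and reread. It should be back around 1.3, since both cuvette types normally have a 1 cm path.

For your existing 1 mL samples, fetch the narrow cuvettes and check with the top standard first, or read 200 µL of everything, standards included, in a plate reader. If a full cuvette still reads zero, check that it's in the holder position actually being measured and that you blanked on the colorless tube.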